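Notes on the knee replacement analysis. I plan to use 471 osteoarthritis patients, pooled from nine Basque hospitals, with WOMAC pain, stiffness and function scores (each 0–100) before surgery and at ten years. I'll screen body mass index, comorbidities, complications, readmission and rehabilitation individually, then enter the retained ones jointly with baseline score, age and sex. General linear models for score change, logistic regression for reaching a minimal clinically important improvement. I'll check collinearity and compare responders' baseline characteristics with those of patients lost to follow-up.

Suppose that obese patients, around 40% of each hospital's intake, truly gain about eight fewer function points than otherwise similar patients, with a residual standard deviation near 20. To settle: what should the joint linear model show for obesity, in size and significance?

The expected precision follows from the group sizes. Of 471 patients, about 188 are obese and 283 are not. With a residual standard deviation of 20, the standard error of their difference is 20 × √(1/188 + 1/283), or about 1.9 points. Moderate correlation with baseline score, sex and comorbidities might raise this to roughly 2.0–2.1. An eight-point estimate would lose significance only if the standard error doubled to about 4.1.

Correlated outcomes within hospitals could matter, since 52 patients per site and an illustrative intraclass correlation of 0.05 would inflate variance about 3.6-fold for a hospital-level predictor. Obesity, however, has the same prevalence at every site. Hospital differences therefore affect both groups equally and cancel from the comparison. Adding hospital terms would barely move the coefficient and would trim its standard error by only a few percent.

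The bounded scale could compress gains among the best responders, but baseline adjustment accounts for differing room to improve, and the assumed deficit is already expressed in measured points. Attrition matters for precision only if 471 is the number recruited. Even losing half, provided losses were not strongly selective, would give a standard error near 2.8 and roughly 80% power.

With 471 patients analysed, obesity should pass screening, and the joint model should show about eight fewer points of functional improvement, with a 95% confidence interval of roughly 4 to 12. That corresponds to a t statistic near 4, typically p < 0.001, and about 97–99% power. Pooling the hospitals does not change this conclusion.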